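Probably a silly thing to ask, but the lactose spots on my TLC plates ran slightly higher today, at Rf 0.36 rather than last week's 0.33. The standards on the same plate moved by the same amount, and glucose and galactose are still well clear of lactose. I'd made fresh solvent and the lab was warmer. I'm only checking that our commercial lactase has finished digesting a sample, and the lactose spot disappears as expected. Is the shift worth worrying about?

No, that shift is nothing to worry about. Rf commonly moves by a few hundredths with fresh solvent, temperature or tank saturation, which is why you compare against standards on the same plate. Yours moved with the samples and the sugars are still well separated, so your reading stands and there's no need to rerun it.

Keep running a lactose standard and an undigested sample alongside each digest. If you ever need to put a number on "finished", spot the undigested sample diluted 1:20 and 1:100 as well, which shows how little remaining lactose you could actually see.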